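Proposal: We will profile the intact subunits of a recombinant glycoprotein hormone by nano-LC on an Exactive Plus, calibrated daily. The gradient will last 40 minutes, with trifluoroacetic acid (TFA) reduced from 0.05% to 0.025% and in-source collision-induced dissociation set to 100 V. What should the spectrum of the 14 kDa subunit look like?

Review: Daily calibration takes care of the usual worry about mass drift. However, the plan relies on using less of a sticky additive and applying the strongest setting of one control. Neither guarantees removal, since a little additive may still be ample, and a large setting may deliver little useful energy.

Expect better signal from halving TFA, but with adducts still around 30% or more. Each glycoform will trail satellites at multiples of 113.993 Da, inviting false assignments. Even 100 V can leave these untouched, although the evidence is limited and other setups do better.

Please enable All Ion Fragmentation at its lowest energy, 10 eV. This brings adducts to about 3%, perhaps because the nitrogen-filled cell activates ions more effectively. If some resolution can be spared, also substitute 0.05% difluoroacetic acid for all the TFA, since a blend still forms TFA adducts. With both changes, expect mostly undetectable satellites, slightly higher charge states and earlier elution.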